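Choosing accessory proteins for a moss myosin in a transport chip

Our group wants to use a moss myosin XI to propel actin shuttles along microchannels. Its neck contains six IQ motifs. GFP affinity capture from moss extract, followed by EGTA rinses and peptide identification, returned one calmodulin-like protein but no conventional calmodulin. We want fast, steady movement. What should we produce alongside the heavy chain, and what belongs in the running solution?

Best answer: Produce both your hit and conventional moss calmodulin, and let motility decide the running solution. One tenacious site could explain the entire signal. Calmodulin may have rinsed off most of the others, even if the active motor uses it under calcium-free conditions.

Split fresh extract between 1 mM calcium and 1 mM EGTA, including neck-deleted bait in each, and retain candidates from both. Keep free calmodulin present when purifying the recombinant motor, even if neither capture detects it.

The decisive experiment is add-back in EGTA. Vary calmodulin over roughly 0–10 µM, vary the calmodulin-like protein, and try mixtures. Describe any increase with v = v0 + (vmax − v0)C/(EC50 + C), where v0 is speed without additions and C is the concentration added. If calmodulin helps, run the chip well above its EC50. If extra calmodulin-like protein slows the shuttles, leave it out of the solution and rely on the coexpressed supply.

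Better capture with calcium is no reason to put calcium in the channels. Evidence for this pattern across myosins is limited, so a fully occupied motor that ignores additions can run unsupplemented.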